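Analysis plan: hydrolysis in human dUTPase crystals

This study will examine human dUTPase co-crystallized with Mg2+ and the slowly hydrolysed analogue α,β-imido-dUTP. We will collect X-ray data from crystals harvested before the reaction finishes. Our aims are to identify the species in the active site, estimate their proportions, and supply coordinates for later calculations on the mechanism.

A map of a partly reacted crystal averages over sites that have reacted and sites that have not, so its interpretation depends on the product pose assumed. In Mason-Pfizer monkey virus dUTPase with this analogue, such maps contain an extra peak at bonding distance from the α-phosphorus. Product in fully aged co-crystals places an oxygen there. Soaked dUMP misses it, because its phosphate is rotated and displaced by about 1.5 Å. This difference has not been established for the human enzyme, so we will start from aged co-crystals and check their fit.

1. We will grow reference co-crystals under exactly the conditions used for the partly reacted set. We will not substitute enzyme premixed with natural dUTP, which reproduces the soaked pose in the viral system.

2. We will age them to completion, following conversion in solution by a drop assay or phosphorus-31 NMR. We will initially allow more than 4 days, as the viral enzyme requires, and extend this as needed.

3. We will accept a reference only when its omit maps show no β- or γ-phosphate. Solution measurements are insufficient, because crystals in excess analogue can still contain substrate after long incubation.

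4. We will superpose the reference on each partly reacted structure and record whether a product oxygen occupies any extra peak.

5. We will estimate substrate occupancy, q, from the leaving group and assign 1 − q to product in the aged pose. For example, a q of 0.65 would leave 0.35 for product.

6. We will compare leaving-group and α-phosphate densities. A pentacovalent model can fit the extra peak about as well as a mixture, but a weaker leaving group favours the mixture.

Where the aged pose fills the peak and the leaving group is weak, we will report substrate plus product and pass those coordinates on for calculation.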